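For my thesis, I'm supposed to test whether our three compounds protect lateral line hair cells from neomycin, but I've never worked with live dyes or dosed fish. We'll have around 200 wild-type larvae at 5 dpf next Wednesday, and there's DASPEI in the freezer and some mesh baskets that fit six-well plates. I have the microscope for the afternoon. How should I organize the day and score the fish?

I'd pretreat for an hour, add neomycin for an hour, then stain and score blind.

1. Beforehand, practice staining spare larvae to check the dye and learn the neuromasts.

2. Plan 14 groups of 12: vehicle, neomycin alone, each compound alone at its top dose, and each at three doses with neomycin (try 1, 10 and 50 µM). Match DMSO throughout, at 0.5% or less.

3. Prefill wells with about 7 ml of solution in embryo medium at 28°C. Start baskets 15 to 20 minutes apart, beginning three and a half hours before your slot.

4. Give one hour in compound, then one in compound plus fresh 200 µM neomycin.

5. Rinse four times and allow an hour's recovery.

6. Stain in 0.005% DASPEI for 15 minutes in the dark, rinse twice and anesthetize in 0.016% tricaine.

7. Using a long-pass GFP filter, score the same ten neuromasts on ten fish per group as 2 (bright), 1 (reduced) or 0 (absent). Each fish's total out of 20 is one data point.

Run the two main controls first, and have someone code the rest. Neomycin should cut scores to roughly a quarter or less; otherwise, remake it. Repeat hits on two more clutches and confirm with hair cell counts, since compounds can alter dye uptake.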